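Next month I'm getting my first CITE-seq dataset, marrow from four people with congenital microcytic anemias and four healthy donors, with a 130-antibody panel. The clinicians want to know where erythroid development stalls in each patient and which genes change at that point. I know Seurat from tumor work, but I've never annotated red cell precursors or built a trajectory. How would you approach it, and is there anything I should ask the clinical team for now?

I'd build a healthy reference in Seurat and map each patient onto it, since integrating everyone can erase the stall. Normalize antibodies with dsb or CLR, combine modalities with WNN, and filter gently, because late erythroblasts have few genes and abundant globin.

In the healthy donors, annotate progenitors by CD34 and KIT, CFU-E and proerythroblasts by high CD36 and CD105, and later stages by rising GYPA and SLC4A1 with falling CD49d. In patients, avoid relying on CD71, ALAS2 or globins, which these diseases can alter directly. With defective heme synthesis, as in sideroblastic anemia, CD49d may fall along with CD71 and make immature cells look late. This is uncertain in patient marrow, so check whether stage assignments hold without both markers.

Fit Slingshot to the healthy erythroid cells, transfer pseudotime to patients, and plot each person's distribution. A pileup followed by depletion suggests a stall. Compare pseudobulk expression at and just before that stage using edgeR. If the diagnoses differ, compare each patient with the four controls and treat the results as exploratory. You can rehearse on the SeuratData bmcite dataset now.

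Ask the clinicians for genotypes, age, sex, blood counts, iron studies, transfusion dates, treatments, and marrow differentials with Perls staining, which provide an independent check on your staging. If surface markers and smears disagree, favor nuclear morphology and report the mismatch.

Most urgently, ask how samples are processed. Freezing, red cell lysis and density separation can lose late erythroblasts and mimic a block, so request identical handling, with patients and controls sharing batches. Also confirm that the panel includes CD235a and the surface markers above.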